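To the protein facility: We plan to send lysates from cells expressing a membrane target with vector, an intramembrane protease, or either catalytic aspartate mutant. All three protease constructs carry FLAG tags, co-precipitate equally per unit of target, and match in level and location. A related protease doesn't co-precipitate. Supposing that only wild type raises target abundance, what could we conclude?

Reply: Poor mutant expression is the usual objection, but your levels match. My own question was whether a change aimed at one activity had removed two, since the intended one then gets credit for both. An influenza polymerase mutant made to lose RNA cap binding, for instance, also loses a host partner, which probably helps explain its faster movement.

Catalytic aspartates can likewise hold and protect an uncleaved protein, so that lost shelter passes for lost proteolysis. That explanation requires the mutants to bind poorly, however, and yours bind the target specifically and as well as wild type does.

The result would therefore favour a requirement for proteolysis, though it wouldn't identify which protein is cut. Send the four sets as planned.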